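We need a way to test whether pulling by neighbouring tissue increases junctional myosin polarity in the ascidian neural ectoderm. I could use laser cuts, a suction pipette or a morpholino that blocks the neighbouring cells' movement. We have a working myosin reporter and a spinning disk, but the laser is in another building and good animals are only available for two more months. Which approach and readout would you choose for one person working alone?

I'd choose the suction pipette, because it directly tests whether pulling increases polarity, works on your own microscope and makes each embryo its own control. Read out per-cell polarity amplitude, since pulling can rotate myosin-rich junctions and raise axis-based scores without recruitment. Whether it also recruits myosin may vary between tissues, so check amplitude and alignment separately in yours.

- Immobilise dechorionated embryos in agarose wells. Start with a fire-polished, BSA-coated tip of about 20 to 30 µm, and grip the neighbouring tissue so that you aren't measuring aspirated cells.
- Raise suction gradually and pull to stretch the neural ectoderm by roughly 10 to 20%. Take stacks every 20 to 30 seconds for five minutes before, ten during and ten after.
- Fit each cell's mean junction intensities against junction angle with I(θ) = m + a·cos2θ + b·sin2θ. Calculate the amplitude, √(a² + b²), before averaging cells, and compare it and its rate of change with controls.
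- Also track the same junctions, classed as parallel or perpendicular to the pull before stretching, and follow their myosin ratio. Ideally, normalise intensities to a membrane label such as FM4-64.
- Aim for 10 to 15 embryos per condition across three fertilisations, including stage-matched contact-only controls. A perpendicular pull that redirects myosin onto previously dim junctions would be especially convincing.

Allow two weeks to get it working. If it won't, switch to the morpholino with the same amplitude readout. It is better for asking whether the natural pull is necessary, provided it is validated and you can restrict it to the neighbouring lineage. Order it now in case.

Save the laser for one or two visits, using recoil to confirm that your manipulation changes tension.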